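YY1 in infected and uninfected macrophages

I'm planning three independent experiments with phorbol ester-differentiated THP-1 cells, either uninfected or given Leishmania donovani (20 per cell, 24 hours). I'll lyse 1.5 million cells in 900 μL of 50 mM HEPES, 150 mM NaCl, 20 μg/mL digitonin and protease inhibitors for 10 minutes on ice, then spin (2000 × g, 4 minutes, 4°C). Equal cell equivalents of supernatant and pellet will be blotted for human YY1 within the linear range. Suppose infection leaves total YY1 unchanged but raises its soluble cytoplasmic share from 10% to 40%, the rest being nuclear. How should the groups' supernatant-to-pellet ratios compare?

The supernatant-to-pellet ratio should be about six times higher in infected cells, rising from 10:90 (0.11) to 40:60 (0.67).

Low-concentration digitonin permeabilises the cholesterol-rich plasma membrane while leaving the nuclear envelope largely intact, so soluble cytoplasmic YY1 enters the supernatant and nuclear YY1 pellets. Parasites will add protein to the infected pellet, but this would distort the comparison only if you loaded equal protein masses. Loading equal cell equivalents and detecting human YY1 within the linear range preserves the proportions. The supernatant signal should therefore rise fourfold and the pellet signal fall to two-thirds of its uninfected level, with their sum unchanged.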